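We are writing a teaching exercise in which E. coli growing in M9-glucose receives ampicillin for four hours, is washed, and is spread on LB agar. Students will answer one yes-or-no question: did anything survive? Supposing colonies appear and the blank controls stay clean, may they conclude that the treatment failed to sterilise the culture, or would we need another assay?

Keep the LB plates and accept E. coli colonies as proof of survival. Each colony arose from at least one cell that lived through the treatment.

Plating becomes a problem when you ask how many cells survived, or compare that number between conditions. For one E. coli strain at least, LB agar reveals only about a fiftieth of the ampicillin survivors that liquid M9 recovers. Your students are drawing a conclusion from the presence of colonies, and any additional survivors would only reinforce it. An empty plate would not establish sterility, but that is a different claim.

Have them wash the cells in sterile medium, resuspend them and spread 100 µL, both undiluted and diluted, to obtain separate colonies. Plate uninoculated medium carried through the same washes to detect contamination, and untreated culture to show what the strain looks like. Incubate overnight at 37 °C.

If the treated sample gives matching colonies and the blanks are clean, have them record that ampicillin did not sterilise the culture.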